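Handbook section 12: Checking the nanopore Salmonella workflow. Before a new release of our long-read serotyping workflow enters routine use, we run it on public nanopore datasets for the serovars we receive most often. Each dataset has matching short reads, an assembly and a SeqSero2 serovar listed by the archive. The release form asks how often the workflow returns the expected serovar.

1. Rerun SeqSero2 on every assembly, and add SISTR and short-read bettercallsal calls. Archived calls may not reproduce, which can explain most of a workflow's apparent failures.
2. Divide matches by isolates compared for each pair of sources, and sort conflicts by serovar and antigen. This exposes systematic shifts. Count incomplete formulas separately.
3. Withhold samples showing multiple serovars and quality warnings, because mixtures can imitate a third serovar.
4. Build a tree of the contested locus (fliC, fljB or rfb), with undisputed isolates and confirmed references for each alternative. SISTR's core genome MLST (cgMLST) label cannot arbitrate, since it names the nearest reference even when antigens differ.
5. Cluster cgMLST profiles and gene content separately, to see whether the same group stands apart.
6. Change the expected serovar when local calls, tree and clusters agree. Genome similarity alone leaves it unresolved, because serovars can be polyphyletic.
7. Enter concordance with and without unresolved samples, and use antisera where possible. Agreement among programs does not establish accuracy.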